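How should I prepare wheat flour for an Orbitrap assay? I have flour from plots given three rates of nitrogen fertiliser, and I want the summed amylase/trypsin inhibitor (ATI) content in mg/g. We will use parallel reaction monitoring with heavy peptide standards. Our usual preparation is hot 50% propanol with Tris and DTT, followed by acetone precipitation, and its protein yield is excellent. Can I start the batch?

Best answer: Switch to 50 mM ammonium bicarbonate, pH 7.8. Extract 50 mg flour twice with 0.5 mL for 30 minutes at room temperature, then pool and dry for reduction, alkylation and digestion. ATIs are a small, salt-soluble fraction, so excellent protein yield can hide their loss. Your preparation will probably give lower totals, especially missing 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, without gaining CM types. Neither an Orbitrap nor heavy peptides can correct that. Findings differ between laboratories, so first compare individual ATIs in replicate extracts made both ways.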